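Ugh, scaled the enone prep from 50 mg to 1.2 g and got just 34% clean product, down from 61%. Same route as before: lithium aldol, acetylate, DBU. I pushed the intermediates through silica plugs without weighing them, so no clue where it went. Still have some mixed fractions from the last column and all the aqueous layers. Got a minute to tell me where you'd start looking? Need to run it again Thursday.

My first suspect is the aldol, since a larger flask warms more during addition and quenching, and lithium aldolates can revert. But start by weighing the mixed fractions and taking an NMR with an internal standard, because an overloaded column could explain much of the gap.

Plenty of the right enone means you need a better column. If you're after E and find extra Z, ask whether the enolate warmed. With LiTMP and complex ethyl ketones, enolizing above −30 °C can cost E selectivity that DBU won't reliably restore. Acetate means elimination stalled, so resubmit it to DBU, while free aldol points to incomplete acetylation. Starting ketone suggests poor addition or retro-aldol cleavage. If you still have the plugs, flush them with ethyl acetate, since polar aldol could have stayed behind. The aqueous layers are less likely, but neutralize, back-extract and run a TLC.

For Thursday, titrate the butyllithium, dry the ketone by toluene evaporation and check the aldehyde by NMR. Use an internal probe, keep enolization at −50 °C or colder, and add precooled aldehyde slowly enough to stay below −70 °C. Keep the hold time from the small run, then quench with acetic acid in THF before removing the bath. Get a weight and crude NMR at each stage before moving on, and use 50 to 100 g of silica per gram for a close final separation.

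If the leftovers tell you nothing, run 200 to 300 mg first and commit the rest once that aldol and the E/Z ratio after elimination look right.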